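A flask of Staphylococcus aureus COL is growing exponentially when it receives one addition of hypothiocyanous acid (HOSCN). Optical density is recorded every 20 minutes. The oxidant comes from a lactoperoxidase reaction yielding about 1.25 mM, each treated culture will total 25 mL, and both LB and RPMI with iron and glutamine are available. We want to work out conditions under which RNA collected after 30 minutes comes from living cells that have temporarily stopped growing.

Begin with what can be delivered. One HOSCN molecule oxidizes two molecules of 2-nitro-5-thiobenzoate, whose extinction coefficient is 14,150 per molar per centimeter. For fresh stock with the enzyme filtered out, a 1 cm reading therefore gives

S = ΔA412 × dilution factor / (2 × 14,150).

Reaching concentration C in final volume V takes a stock volume of CV/S. Here, 250 µM takes 5 mL and 500 µM takes 10 mL. Dilution thus caps the practical dose, and every flask needs buffer to equalize the added volume.

Next consider the readings. A culture that pauses for time L and resumes its former rate k subsequently follows

ln OD(t) = ln OD(0) + k(t − L).

The delay L is therefore the horizontal shift from the control curve. It depends on consumption of oxidant by the medium, detoxification by cells, and the cells' tolerance.

Choosing RPMI for its scarce reduced thiols considers only part of the first factor, and it gives the wrong answer. In LB, L is roughly 60 minutes at 135 µM and 120 minutes at 250 µM. In supplemented RPMI, it stays near zero even at 250 µM. Which factor explains this is unknown. With the dose capped, however, the consequence is clear: start in LB.

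Because detoxification depends on cell number, split three independent cultures at a fixed OD540 of 0.5. Apply 0, 95, 135, 175, and 250 µM, and read for four hours to see past the longest pause. Require L to exceed 30 minutes comfortably. About 175 µM, or 3.5 mL of this stock, should qualify.

Killing also shifts a curve sideways, so require harvest viable counts at least equal to pretreatment counts. Confirm merA induction before sequencing, since OD says nothing directly about transcription.

The ranking of media is empirical and supported only for COL up to 250 µM. Measure L again whenever strain, density, medium, or oxidant changes.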